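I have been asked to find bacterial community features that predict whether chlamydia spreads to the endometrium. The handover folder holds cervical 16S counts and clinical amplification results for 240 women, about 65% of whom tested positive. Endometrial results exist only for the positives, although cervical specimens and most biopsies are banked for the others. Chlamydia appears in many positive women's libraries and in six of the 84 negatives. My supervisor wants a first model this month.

Six test-negative women with reads, in a cohort this heavily infected, is about what missed diagnoses would produce. With prevalence p, sensitivity Se and specificity Sp, the infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. Taking 0.65, 0.95 and 1 gives me 8.5%, or roughly seven women.

I could zero those counts because the diagnostic has the better detection limit, but that limit says nothing about organisms a swab never picked up. I might be discarding the very upper-tract cases I need to model.

I will therefore request separate cervical and endometrial extractions for replicate C. trachomatis qPCR. Most of the six should confirm. Support for that is limited, so I will also run blanks and women negative on both assays, and distrust the confirmations if those amplify about as often.

Confirmed women become infected cases, with endometrial status assigned separately. Anyone whose endometrial status stays unresolved remains in infected-versus-uninfected comparisons but stays out of the spread model. Existing positives keep their diagnosis regardless of reads. Only then will I fit the model, rerunning it under the old labels as a sensitivity analysis.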